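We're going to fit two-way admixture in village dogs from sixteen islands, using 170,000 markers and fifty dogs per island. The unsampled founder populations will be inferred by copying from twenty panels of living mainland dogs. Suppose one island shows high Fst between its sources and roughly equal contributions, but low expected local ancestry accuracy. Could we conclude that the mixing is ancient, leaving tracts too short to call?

That argument by elimination treats a large difference as a visible one, although you're viewing it through third parties. If those are equally akin to both sides, assignments can stay uncertain however different the sides may be.

Your mainland dogs could be in just that position relative to the island's founders. Long, recent tracts would then be called poorly too, and you would read a gap in your sampling as antiquity.

High source Fst doesn't exclude this. In people it can bear almost no relation to expected accuracy, probably because resolution depends on the donors, and I'd suspect that in dogs too. The more useful statistic, though still a weak predictor, is Rst. Compute each panel's Fst to either source, divide the squared difference by the mean of the two, and average over the twenty panels. Then rank the islands. If this one falls near the bottom, suspect the panels and refit with additional donors. If it ranks high, old admixture becomes a reasonable hypothesis, given the balanced contributions, and you should test it with a separate dating method.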